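Carbon NMR signals can come in pairs after two stereochemically pure amino esters are joined through a sulfamide by long heating with base. The base probably removes and replaces protons at the stereocentres, leaving isomers of identical mass. Conditions chosen to make one bond are free to act elsewhere, so a pure ingredient needn't give a single product.

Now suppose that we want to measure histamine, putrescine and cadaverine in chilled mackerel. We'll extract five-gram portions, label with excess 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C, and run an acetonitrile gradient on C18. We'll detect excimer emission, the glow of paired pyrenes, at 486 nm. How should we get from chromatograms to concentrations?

Once again we're warming molecules under reactive conditions before identifying them, and any that can react in several ways may emerge as a mixture. Our counterpart to the coupling is the labelling, and the vulnerable feature is histamine's imidazole ring. Assign one peak per amine and we could discard some histamine as impurity and credit some to a neighbour. The chemistry differs, though. Shifting of a ring proton is the proposed explanation here, and only a partial one. And whereas the chemist must avoid the extra isomers, we can simply count ours.

What you need to know is that fully labelled histamine does give excimer emission, and can give three widely separated peaks with the same doubly labelled mass. The linear amines give one each. So run each amine alone against a reagent blank, searching the whole gradient for excimer peaks that grow with concentration. Look for histamine's last peak just after cadaverine, and separate that pair to a resolution of at least 1.5. Then sum histamine's areas in every run, and get concentrations by standard addition, spiking portions before extraction, since the fish matrix can make calibration against pure standards read low.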